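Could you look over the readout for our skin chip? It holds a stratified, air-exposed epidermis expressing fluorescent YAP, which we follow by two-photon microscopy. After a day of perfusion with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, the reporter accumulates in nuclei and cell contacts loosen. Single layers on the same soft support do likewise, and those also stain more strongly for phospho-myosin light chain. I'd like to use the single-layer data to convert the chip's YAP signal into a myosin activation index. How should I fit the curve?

That curve would probably give you the wrong sign. These cytokines drive YAP into nuclei and disrupt contacts in both formats, yet within a day myosin light chain phosphorylation climbs in single layers and drops in stratified epidermis. Sharing a soft support does not remove the difference.

Measure myosin in the chips themselves:

1. Fix stimulated and control chips at 24 hours, with single layers alongside.
2. Stain for phospho-Ser19 and phospho-Thr18/Ser19. Controls should show mainly basal cytoplasmic signal for the first and suprabasal outlines for the second.
3. Subtract background and calculate stimulated/control mean intensity within each format, then by depth. Expect chip ratios below one and interrupted outlines.
4. Assay the effluent for CCL20, so that dim staining is not mistaken for poor cytokine delivery.
5. Report YAP only as nuclear over adjacent cytoplasmic intensity, both background-corrected. Check contacts by E-cadherin staining, including at 48 hours.

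Support for the tissue decrease is narrow and based on staining, so confirm it across independent chip runs. Any claim about tension needs a mechanical measurement.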